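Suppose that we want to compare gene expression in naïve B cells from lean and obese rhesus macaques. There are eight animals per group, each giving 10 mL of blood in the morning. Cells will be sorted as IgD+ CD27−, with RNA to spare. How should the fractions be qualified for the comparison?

The cells are wanted for their history but chosen by their surface. Any indirect label can admit outsiders, and if one group supplies more of them, a different mixture passes for a changed cell. Here, memory cells lacking CD27 could make either group's naïve cells seem antigen-experienced.

In macaques this is only a suspicion, and even human results are mixed. Gates drawn on sequencing-based protein measurements can hold about 30% memory cells, varying with disease, while fluorescence sorts appear much cleaner, for unknown reasons.

Rerunning IgD and CD27 cannot verify identity, since every intruder has already passed that test. Instead, sequence receptors from each animal's fraction, count mutations against a good macaque germline reference, and compare the groups. Naïve cells should be essentially unmutated and express IgM/IgD. Consider extra CD20, CD21 and CD24 gates only if contamination appears. They lose cells, have been tested only computationally in humans, and do not remove the association with disease.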